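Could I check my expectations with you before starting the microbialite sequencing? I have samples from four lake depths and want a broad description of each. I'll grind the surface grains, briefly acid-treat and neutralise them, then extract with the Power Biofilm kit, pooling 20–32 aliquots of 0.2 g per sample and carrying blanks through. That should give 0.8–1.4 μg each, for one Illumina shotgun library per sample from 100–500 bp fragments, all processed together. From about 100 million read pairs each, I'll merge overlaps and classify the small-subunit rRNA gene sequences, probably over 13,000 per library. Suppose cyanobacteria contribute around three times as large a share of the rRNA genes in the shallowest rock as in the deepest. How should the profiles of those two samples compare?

Shotgun counts reflect each group's share of the rRNA gene copies recovered, without marker-primer bias. If cyanobacteria were equally represented at both depths, identical processing should give similar shares. With 13,000 sequences, counting error is under one percentage point.

Unequal recovery could distort the comparison, because sheathed cyanobacteria resist lysis and acid can damage DNA. However, grinding and bead beating address the sheaths, carbonate buffers the brief acid exposure, and short inserts tolerate some breakage. Erasing the contrast would require roughly threefold poorer relative recovery in the shallow rock, which is unlikely with shared processing and many pooled aliquots.

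Algal chloroplasts could also supply the signal, since their rRNA genes fall within Cyanobacteria in some taxonomies. They would need to be abundant and left unseparated to obscure the difference, and standard classification identifies them, so they can be counted separately.

The shallowest profile should therefore show about three times the cyanobacterial share of the deepest, for example 30% against 10%, with other groups collectively making up correspondingly more of the deep sample. The plan suits a broad description of these rocks, expressed as shares of rRNA genes rather than cell numbers or activity.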